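A peptide search is meant to identify the fragments left when an enzyme cuts proteins. It customarily considers only those with at most two uncut sites, so after a brief, incomplete digestion, many real fragments are never considered.

A count of inhibitory synapses often requires the marker protein gephyrin. Real synapses without detectable gephyrin are omitted, leaving a sample biased toward large terminals. Both methods define a positive too narrowly.

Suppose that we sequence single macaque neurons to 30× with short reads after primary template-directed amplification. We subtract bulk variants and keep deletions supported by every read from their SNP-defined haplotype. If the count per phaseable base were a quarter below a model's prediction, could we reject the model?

This count also comes through a rigid definition, which hides whatever true cases it excludes.

| Method | Requirement | Real case lost |
|---|---|---|
| Peptide search | Few uncut sites | Partly digested fragment |
| Synapse count | Gephyrin | Unstained synapse |
| Deletion calling | Unanimous reads | Deletion with a misaligned read |

Mismapped or mis-clipped reads can mimic reference, costing about 30% of deletions after multiple displacement amplification. A similar loss, only suspected here, could explain the whole deficit.

Before judging the model, compare recovery of known germline heterozygous deletions with zero and one reference-looking read allowed on the deletion haplotype. If it improves, tolerate one, but no deletion reads on the other haplotype. Fit each cell's decline in candidate rate with read support, and set its threshold for under 10% estimated false calls.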